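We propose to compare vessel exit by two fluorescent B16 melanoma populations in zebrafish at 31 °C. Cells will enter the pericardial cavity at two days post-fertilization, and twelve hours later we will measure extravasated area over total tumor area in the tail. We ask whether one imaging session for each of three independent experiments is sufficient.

I considered whether a lone endpoint could miss a difference that comes and goes. In mice, large T cell transfers can boost a gut-homing marker on day three, for unknown reasons, with no excess left by day five. Similarly, B16 yolk grafts can grow and then crash after day three, probably through rejection, so late images understate growth. That varies among labs and needs checking locally in growth studies.

Such masking requires time for expansion and loss. Your measurement comes at twelve hours, before substantial division and days before that drop, which is the appropriate window for isolating vessel exit. Book one session per experiment and compare the fractions as proposed.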